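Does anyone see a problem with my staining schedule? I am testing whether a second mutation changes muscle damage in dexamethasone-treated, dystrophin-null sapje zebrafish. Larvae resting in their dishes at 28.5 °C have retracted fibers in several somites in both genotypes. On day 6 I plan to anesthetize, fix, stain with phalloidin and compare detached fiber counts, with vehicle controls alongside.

Your schedule is fine. Direct fixation misleads when dexamethasone weakens fibers but leaves them attached, probably because larvae swim so little. That is when an hour awake at 39 °C before fixation helps. Your fish already have fibers detaching at rest, so there is damage to compare, and heating could obscure a difference by wrecking every group. Anesthetize and fix as planned, count without knowing the genotypes, and compare severity classes with a chi-square test, or an exact test if some classes contain few larvae.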